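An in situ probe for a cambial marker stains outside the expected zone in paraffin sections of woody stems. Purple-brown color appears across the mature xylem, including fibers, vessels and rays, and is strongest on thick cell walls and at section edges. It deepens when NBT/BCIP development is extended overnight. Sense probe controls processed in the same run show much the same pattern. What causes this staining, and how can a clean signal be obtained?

This is most likely nonspecific background on lignified secondary walls, which bind probe and antibody and trap NBT/BCIP precipitate. The matching sense pattern argues against real expression, and drying worsens the edges.

Run a slide without probe and another without probe or antibody. If both are clean, the probe is sticking, so acetylate with 0.25% acetic anhydride in 0.1 M triethanolamine, use three- to fivefold less probe, and wash in 0.2× SSC at 55°C. If only the antibody slide stains, block longer and dilute anti-DIG to 1:2,000 or beyond. If both stain, suspect substrate deposition or endogenous phosphatase, and try fresh, filtered substrate with 1 mM levamisole.

Develop slides submerged, in darkness, with 10% polyvinyl alcohol, stopping before the sense control colors. Trust only cytoplasmic, antisense-specific signal.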